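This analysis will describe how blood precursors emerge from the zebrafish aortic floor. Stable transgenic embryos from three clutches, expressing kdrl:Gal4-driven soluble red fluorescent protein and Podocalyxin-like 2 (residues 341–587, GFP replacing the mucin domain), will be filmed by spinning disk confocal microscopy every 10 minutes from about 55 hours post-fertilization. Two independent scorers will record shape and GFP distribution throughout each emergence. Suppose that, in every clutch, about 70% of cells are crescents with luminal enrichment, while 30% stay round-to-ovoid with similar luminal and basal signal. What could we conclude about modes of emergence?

The reporter is the component most likely to do more than its intended job. Replacing the mucin domain removes much of the bulky, charged surface through which podocalyxins oppose adhesion, but the retained tail can still engage apical scaffolding proteins. Strong Gal4-driven expression could therefore compete with endogenous protein or overflow into the basal membrane. Agreement between clutches would not exclude this, since all carry the construct.

To create the second class, however, the reporter would have to abolish both polarity and crescent formation in nearly a third of cells, while allowing them to emerge and leaving their neighbours normal. Simple overflow would more readily give crescents with uniform GFP, and graded interference should produce intermediates that track brightness. Two coherent combinations of shape and localisation in stable transgenics make this the less likely explanation, although Gal4 variegation makes a brightness comparison worthwhile.

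Round cells might also be dividing, viewed end-on or caught after a crescent stage. Following each entire emergence largely answers this, because the process generally takes hours and ten-minute sampling should capture a sustained crescent. Inspection of orthogonal views would address orientation. Anaesthetic and mounting can reduce the blood flow that shapes these cells, but with circulation maintained they are more likely to shift the proportions than to create two behaviours in the same aorta.

The reasonable conclusion is that precursors emerge with at least two distinguishable dynamics at this stage: a predominant crescent mode with a distinct luminal domain, and a rounded mode without evident polarisation of this marker. The 70:30 split applies to these imaging conditions, and establishes neither different fates nor complete loss of polarity. Finding both shapes with a neutral membrane marker in embryos lacking the fusion would confirm the interpretation, after which lineage tracing could test whether their progeny differ.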